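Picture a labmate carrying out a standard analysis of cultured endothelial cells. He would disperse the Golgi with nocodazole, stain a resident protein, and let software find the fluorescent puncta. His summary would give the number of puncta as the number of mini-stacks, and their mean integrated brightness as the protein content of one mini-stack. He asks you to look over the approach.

His labels claim more than he measures. Mini-stacks in these cells can remain in pairs after nocodazole, and scoring a pair as one lowers the count while inflating the content per stack. Labs differ in what they find, and the paired share is unsettled, so he shouldn't borrow a correction factor.

If he needs per-stack values, he should look in his own images for puncta with twice the usual length and brightness, verify pairs at higher resolution, and then try dividing total signal by the estimated stack number. Otherwise, he should label everything per punctum.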